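At some spots in a mouse stem cell's genome, the protein MPP8 can pile up just as the silencing complex it is meant to report, HUSH, departs. MPP8 can bind without HUSH, so tracking it alone may reverse the story. Following the complex's defining subunit, TASOR, exposes the difference.

In fetal mouse gonads undergoing sex reversal, the trouble involves whole cells. Those with the protein Foxl2 but not Sox9 are counted as ovarian granulosa cells, although another expanding population fits the description. The biology differs, but the logic is shared: a badge is mistaken for an identity in circumstances where others wear it too.

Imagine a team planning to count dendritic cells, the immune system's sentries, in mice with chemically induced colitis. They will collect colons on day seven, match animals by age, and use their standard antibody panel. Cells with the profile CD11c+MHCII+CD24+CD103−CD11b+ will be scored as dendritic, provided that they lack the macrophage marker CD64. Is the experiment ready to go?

That profile is the badge, and its other wearers are unusual macrophages. Even healthy mouse colon has some that lack CD64, along with the backup markers F4/80, CD88 and CX3CR1. Control counts will therefore run high. Their behaviour in inflammation is untested, but if they multiply, the team could report a dendritic cell influx that never occurred.

Another macrophage marker, CD14, cannot simply be used to throw the intruders out. In healthy colon about 30% of the selected cells carry it, and they include real dendritic cells. The team should add CD14 and CD26 together, count CD26+ cells as dendritic whether or not they have CD14, and tally CD14+CD26− cells separately. Before trusting that split in colitis, they should sort each group from inflamed colons. The presumed macrophages should be vacuolated and readily swallow particles, while the dendritic cells should be branched and ingest little.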